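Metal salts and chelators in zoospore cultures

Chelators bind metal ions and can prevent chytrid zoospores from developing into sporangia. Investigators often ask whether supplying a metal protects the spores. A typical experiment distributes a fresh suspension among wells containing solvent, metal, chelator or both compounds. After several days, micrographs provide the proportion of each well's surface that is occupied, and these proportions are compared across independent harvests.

Such an experiment needs two readings, separated by a return to plain medium. Metal can sustain life without restoring development, and coverage during exposure cannot distinguish that outcome from death.

Record the first reading at about five days. Then exchange the liquid in all wells, including those that appear lifeless, for medium free of chelator and added metal. Make sure the spores are retained. About four days later, repeat the imaging and verify that any expansion represents sporangia.

At each reading, protection equals the area fraction with both compounds minus the area fraction with chelator alone. Both groups must undergo the same exchange, because removing the chelator may itself permit regrowth. An early advantage shows support for growth, whereas an exclusively late one shows preservation of the ability to recover.

Dose determines whether either is visible. For phenanthroline, begin with 4, 20 and 100 µM, moving upward if recovery is equal and downward if there is none. How widely delayed protection occurs is uncertain, so each species needs its own test. Rescue alone does not identify the chelator's target.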